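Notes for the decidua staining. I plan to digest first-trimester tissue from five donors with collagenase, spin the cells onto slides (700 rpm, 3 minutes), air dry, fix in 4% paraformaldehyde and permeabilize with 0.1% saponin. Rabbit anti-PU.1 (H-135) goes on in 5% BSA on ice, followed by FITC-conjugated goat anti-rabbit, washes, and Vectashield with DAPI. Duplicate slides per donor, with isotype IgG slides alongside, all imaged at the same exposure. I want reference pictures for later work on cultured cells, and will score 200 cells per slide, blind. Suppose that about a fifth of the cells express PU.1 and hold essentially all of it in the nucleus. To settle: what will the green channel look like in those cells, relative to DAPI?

My first question is whether the antibody can reach the nucleus. Saponin acts on cholesterol, opens the cholesterol-poor nuclear envelope inefficiently, and is reversible on washing. In intact, gently fixed cells, that could leave nuclear PU.1 unstained. Here, though, the cells are flattened and air dried before fixation, which itself disrupts their membranes. Access would have to fail almost completely to erase the pattern, and after drying I'd expect some loss of brightness at worst. Keeping saponin in the antibody buffers is cheap insurance.

Could the FITC secondary make the cytoplasm green? Many of the PU.1-positive cells will be decidual macrophages, which carry Fc receptors and autofluorescent granules, and BSA is not an Fc block. But this background would have to rival a signal concentrated in the nucleus to confuse the localization. Goat IgG binds human Fc receptors poorly, so I'd expect only a faint haze or scattered granules. Any such signal, including Fc binding by rabbit IgG, should also appear on the isotype slides at the same exposure.

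So I expect green fluorescence overlapping DAPI in about a fifth of the cells, roughly 40 of each 200 scored. It should follow the nuclear outline, looking diffuse or finely granular, perhaps with darker nucleoli and without matching every bright DAPI spot. Those nuclei will look cyan in a blue and green merge, with cytoplasm near the isotype level, while the remaining nuclei stay blue.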